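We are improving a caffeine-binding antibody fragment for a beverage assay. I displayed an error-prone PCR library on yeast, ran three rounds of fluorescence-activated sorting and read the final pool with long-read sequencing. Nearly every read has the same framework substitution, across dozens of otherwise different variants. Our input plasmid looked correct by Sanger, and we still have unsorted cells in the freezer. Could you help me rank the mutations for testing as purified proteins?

Ranking by read count would put the framework change first even if it does nothing for binding. A trace variant in your plasmid may have filled the library before sorting, with PCR adding the diversity around it. More reads from the final pool cannot establish where it started.

Plate the unsorted cells, selecting only for the plasmid, and sequence about four at random. If the change appears there, regard it as likely background and prioritize the other mutations. Otherwise, sample more clones to establish enrichment. Confirm your choices individually against the purified parent.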